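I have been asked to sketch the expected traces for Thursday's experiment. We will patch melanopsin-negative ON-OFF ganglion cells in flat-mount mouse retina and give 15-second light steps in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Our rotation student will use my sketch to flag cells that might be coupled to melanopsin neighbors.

A hastily drawn flat line could get ordinary cone responses flagged as coupling. This much DNQX can leave OFF transmission partly working, probably through GluK1 kainate receptors. I will draw a small hyperpolarization lasting the whole step, with a possible offset burst. My nearly flat trace belongs in a second panel, with 1 μM ACET added to block GluK1. Only slow depolarization surviving ACET earns a flag. Since labs report different outcomes and population spiking can hide the leak, we will check voltage under both conditions.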